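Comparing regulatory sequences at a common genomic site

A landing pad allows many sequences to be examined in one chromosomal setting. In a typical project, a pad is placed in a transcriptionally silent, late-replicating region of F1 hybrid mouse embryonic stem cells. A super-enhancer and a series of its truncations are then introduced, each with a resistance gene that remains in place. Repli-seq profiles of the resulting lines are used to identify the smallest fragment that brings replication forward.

Express the resistance gene from the human PGK promoter, and keep its transcript short. In this arrangement human PGK supports selection and rarely disturbs replication timing. The familiar mouse Pgk1 promoter can advance a late domain with a transcript of only about 2 kb, and CAG can have a larger effect. Transcriptional elongation is the likely cause. Sharing one cassette across the series does not solve the problem, since inactive truncations may all appear active and real differences may be obscured.

Begin by verifying the promoter's species from its sequence. Place a polyA signal after the marker, and avoid directing it into a long gene. Human PGK loses its advantage when it drives a transcript on the order of 100 kb, and promoter rankings do not carry over between constructs.

Next, target a single allele, and include a line carrying the cassette with no fragment. Profile biological replicates of all lines and the unedited parent. For each allele, calculate T = log2(early/late) in 50-kb bins, and then calculate:

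Advance = (T of edited allele − T of homolog) − (the same difference in parental cells).

The last term removes natural differences between homologs. Test both individual bins and the domain average.

Examine the cassette-only line before ranking fragments. It should show no advance beyond replicate variation, and otherwise the cassette must be redesigned or excised. Use multi-fraction Repli-seq wherever a conclusion depends on a null result, because two fractions resolve very late regions poorly.

Finally, assess readthrough in control and test lines by allele-resolved nascent RNA sequencing. An enhancer may stimulate the neighbouring marker. If a fragment increases transcription, delete the cassette and repeat the measurement before assigning it an independent effect.

Direct evidence for the promoter ranking is limited, no universally safe expression level or transcript length is known, and transcription and timing do not always change together. Human PGK therefore needs validation at each new pad.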